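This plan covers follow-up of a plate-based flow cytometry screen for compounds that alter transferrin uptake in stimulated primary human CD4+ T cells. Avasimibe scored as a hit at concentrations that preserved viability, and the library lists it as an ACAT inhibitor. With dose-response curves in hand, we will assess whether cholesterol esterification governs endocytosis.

The annotation is incomplete: limited evidence indicates that avasimibe also dampens glucosylceramide synthase in this cell type, elevating plasma membrane ceramide and reducing hexosylceramide on a par with the synthase inhibitor D-PDMP. Both lipids will therefore be assayed at active concentrations.

Confirmation plates will compare avasimibe with vehicle, synthase knockout, and the ACAT inhibitor pactimibe titrated to similar ester levels. The hit will be assigned to esterification only if pactimibe reproduces it without sphingolipid changes and knockout fails to. D-PDMP, being nonselective, will benchmark the lipids but will not decide the assignment.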